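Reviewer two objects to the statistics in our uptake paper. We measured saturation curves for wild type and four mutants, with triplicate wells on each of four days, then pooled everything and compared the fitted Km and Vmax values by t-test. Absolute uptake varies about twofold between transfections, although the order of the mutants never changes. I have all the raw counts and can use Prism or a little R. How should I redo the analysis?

Treat each day as one replicate, giving n = 4, and compare constructs within days. The reviewer has a point, because pooling treats wells as independent experiments and mixes transfection variation into the error.

Subtract nonspecific uptake and fit a Michaelis-Menten curve for each construct on each day, giving twenty Km and twenty Vmax estimates. Check that your highest concentration comfortably exceeds each Km. Then take logarithms, which turns a twofold day effect into a constant offset.

In Prism, make one Column table for log Km and another for log Vmax, with days as rows and constructs as columns. Run repeated measures one-way ANOVA, followed by Dunnett's comparisons against wild type. In R, use lm(log(Vmax) ~ construct + day), with both predictors as factors, and emmeans for the comparisons. If any curves are missing, use Prism's mixed-effects option. Avoid setting wild type to 100% before testing, since that erases its variance.

Report geometric means and fold changes with 95% confidence intervals, and plot the four daily values connected by day. Given the consistent ranking, your Vmax differences may well become clearer, although without surface expression data they could reflect either abundance or turnover.

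Tell the reviewer: "Parameters were fitted separately for four independent transfections, log-transformed and compared by repeated measures ANOVA with Dunnett's correction."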